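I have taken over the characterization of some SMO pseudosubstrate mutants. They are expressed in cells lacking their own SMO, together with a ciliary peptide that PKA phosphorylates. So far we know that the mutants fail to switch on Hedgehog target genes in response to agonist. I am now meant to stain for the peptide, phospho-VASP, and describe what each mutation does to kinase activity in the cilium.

I should not assume that silent target genes mean bright cilia. W622A/R632A/R633A loses transcription yet still holds this reporter down. The substitution that weakens suppression is A635S, built to make the pseudosubstrate a substrate, so it belongs beside my wild-type and null controls. For every mutant, I will predict and measure Gli1 and background-subtracted phospho-VASP/GFP separately, at matched ciliary SMO levels, and report any disagreement. Dim staining will not prove normal binding or signalling. Not every lab sees the same pattern, so I need to check it in these cells.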